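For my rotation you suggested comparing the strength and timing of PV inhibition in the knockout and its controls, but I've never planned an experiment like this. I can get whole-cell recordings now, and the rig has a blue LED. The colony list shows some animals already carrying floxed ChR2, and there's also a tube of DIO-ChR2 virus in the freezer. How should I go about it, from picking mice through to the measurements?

I'd use the floxed ChR2 mice (probably Ai32), provided they already carry PV-Cre and the knockout allele, since expression is more consistent and needs no surgery. If that means months of breeding, inject PV-Cre knockouts and controls with about 300 nL of virus and wait three weeks. Both routes need Cre, so check genotypes first, and ask whether the knockout is itself floxed, since PV-Cre would then delete the gene too.

- Use the same delivery method in both groups, because it affects amplitude and latency. Ai32 responses can start later, probably from lower expression, but a steady delay adds no jitter. Plan on about six mice per genotype, using littermates recorded blind.
- Patch principal cells at 32 °C with a cesium-based, low-chloride internal, holding at 0 mV in 10 µM NBQX and 50 µM D-APV. Keep series resistance stable and under 20 MΩ.
- For strength, give 1 to 2 ms flashes every 15 seconds at five or six measured powers, recording amplitude and charge.
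- For timing, use flashes well above threshold and measure latency, jitter (the SD of latency across single sweeps), rise and decay, then add paired pulses 100 ms apart.
- Treat the mouse as your statistical replicate.

Pilot in one control to fix the light range, check that jitter is low and confirm that 10 µM gabazine abolishes the response. Also record a few PV cells in cell-attached mode in each genotype, because a difference in light-evoked spiking can masquerade as a synaptic change.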